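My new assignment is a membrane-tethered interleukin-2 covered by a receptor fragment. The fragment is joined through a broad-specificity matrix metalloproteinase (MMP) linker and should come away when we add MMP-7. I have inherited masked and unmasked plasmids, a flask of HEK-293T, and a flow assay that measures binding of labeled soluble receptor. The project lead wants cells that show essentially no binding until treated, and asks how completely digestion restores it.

The choice of cells will matter most. HEK-293T carries its own MMP-2, -11, -15, -16 and -17, and with this linker the cytokine could arrive at harvest almost entirely uncovered. I would then blame a perfectly good mask. Marimastat lowers that background but leaves a remainder, so "essentially no binding" points to removing all five genes.

The evidence for this is thin, results elsewhere are mixed, and it is unclear which of the five matter. I need to verify it for this construct.

1. I'll tag the mask and build a length-matched control cut by 3C protease, which the cells lack. Untreated binding from only the MMP version implicates the host. Binding from both sends me back to mask design.

2. If the host is implicated, I'll obtain the five-gene knockout or make it by electroporating Cas9 with three guides per gene, sorting single cells, and sequencing every locus in each candidate. I should warn the lead that this takes several weeks or longer.

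3. I'll confirm that the clone makes unmasked cytokine as well as parental cells do. Any reporter cells we add later must be knockouts too.

4. I'll transfect at about 70% confluence, switch to Opti-MEM at 24 hours, harvest at 48 hours, and digest half with MMP-7.

5. While waiting for clones, I can titrate marimastat from transfection onward, use the lowest nontoxic dose at which background levels off, and wash it out just before a short digestion. Masking will be partial, and I have no grounds to think GM6001 would do better.

6. After normalizing to expression, I'll calculate leak as (undigested − mock)/(unmasked − mock). Success means leak matching the 3C control and digested binding near the unmasked level.

7. Finally, I'll blot for the cytokine and the mask tag. A lower, untagged band in undigested material means something is still cutting early.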